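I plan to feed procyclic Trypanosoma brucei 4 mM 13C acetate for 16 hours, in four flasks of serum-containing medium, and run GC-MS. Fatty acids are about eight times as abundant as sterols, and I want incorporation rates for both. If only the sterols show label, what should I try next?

**Best answer:** Your percentage lumps new molecules together with a much larger supply of others. A distinctive subgroup always looks less distinctive once merged. A fracture calculator that asks only "any previous break?" understates the risk of people with several for this reason.

Your subgroup is freshly made fatty acid, mixed with old and serum-derived material, so a flat result could falsely suggest zero synthesis. These cells actually put similar amounts of acetate into both classes. Fatty acids stay at 13C background, probably because there is so much of them.

Switch to 14C, which has almost no natural background. Give 10^8 cells 10 µCi of [1-14C]acetate in 5 ml at 4 mM acetate for 16 hours. Transesterify, separate by thin-layer chromatography, and convert band counts to nmol using the medium's specific activity.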